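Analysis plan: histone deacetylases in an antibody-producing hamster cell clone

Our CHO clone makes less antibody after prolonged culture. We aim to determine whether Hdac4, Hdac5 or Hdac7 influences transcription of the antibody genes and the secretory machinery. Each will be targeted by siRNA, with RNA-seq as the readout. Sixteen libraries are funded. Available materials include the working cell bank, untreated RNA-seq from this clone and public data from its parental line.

No target will receive libraries until its expression is confirmed in our working bank. We will perform RT-qPCR and western blotting beside hamster material known to express it, examining raw Ct values against reactions without reverse transcriptase. In both existing datasets, targets and Tbp will be scaled to parts per million (1,000,000 × gene value / protein-coding sum), with values below approximately 1 flagged.

This requirement applies regardless of the literature, because cultured lines can lack common regulators. In human HepG2 cells, NSD1 mRNA is at or below about 1% of TBP despite reported knockout phenotypes. Automatically sequencing a comparable arm here would probably nominate genes reflecting only off-target activity and chance.

Low RNA alone will not exclude a target if a band of the expected size disappears on knockdown. If all three qualify, each knockdown and the non-targeting control will receive four libraries. If two qualify, their double knockdown will replace the third arm, with total siRNA equalised.

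Depletion will be verified before sequencing, and key genes will be retested with independent siRNAs. Conclusions will apply to this clone only.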